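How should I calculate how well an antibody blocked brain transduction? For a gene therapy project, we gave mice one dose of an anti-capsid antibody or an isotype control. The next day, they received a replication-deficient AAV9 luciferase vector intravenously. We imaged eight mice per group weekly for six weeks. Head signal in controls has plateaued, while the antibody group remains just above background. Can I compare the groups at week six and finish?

A dark brain scan can hide virus that is still multiplying elsewhere. That is why one antibody dose may only postpone a neurotropic infection, even in immunocompetent mice. Such infections can rebound two to three weeks after dosing and kill after more than two months, so outliving controls proves little and survivors need months of observation. Earlier dosing usually helps, but labs' results are mixed, and each model and dosing time needs checking.

Your vector, however, is replication-deficient. There is no multiplying reservoir to spread as antibody declines, and control expression has already plateaued. The ordinary endpoint comparison is appropriate.

1. Confirm that both groups had the same luciferin dose and interval before imaging, and that no images are saturated.
2. Draw an identical region over each head and record total flux in photons per second at week six.
3. Subtract background, ideally measured in vector-free mice given luciferin. Report values below your quantification limit as upper bounds.
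4. Take the base-10 logarithm of each value, using one value per mouse. Weekly scans of the same animal are not independent replicates.
5. Compute d, the treated mean minus the control mean, and its 95% confidence interval using Welch's method. If several values are below the limit, use a rank test with those values tied and report a minimum reduction instead.
6. Calculate percent reduction as 100 × (1 − 10^d), and convert the interval's limits in the same way.
7. Collect the brains and measure vector genomes by quantitative PCR. This checks your reading directly, since head light can include tissue outside the brain and imaging can miss weak transduction.

You can then finish as planned and report the reduction at week six for this antibody dose, vector dose and interval.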